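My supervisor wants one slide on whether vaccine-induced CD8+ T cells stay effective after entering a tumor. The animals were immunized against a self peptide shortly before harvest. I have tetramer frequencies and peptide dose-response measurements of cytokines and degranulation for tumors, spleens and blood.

Even if IFN-γ producers match tetramer binders in number, I cannot write "fully functional." Saturating peptide draws out feeble cells that tetramer may overlook, so the supposed denominator can shrink more than the numerator.

The slide will show both frequencies minus background, plus the tetramer-to-IFN-γ ratio. A drop from roughly one in blood to less in tumor suggests staining failure. That effect is not broadly established, so I must look for it here.

The headline will depend on whether tumor cells trail spleen in peptide sensitivity, IFN-γ per positive cell and CD107a exposure.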